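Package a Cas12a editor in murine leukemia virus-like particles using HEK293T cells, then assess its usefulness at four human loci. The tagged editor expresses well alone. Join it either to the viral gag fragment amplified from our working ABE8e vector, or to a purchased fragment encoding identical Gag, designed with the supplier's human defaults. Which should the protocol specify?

This choice sets how the front of a single long protein is encoded. Cells can make no more of the back than they make of the front, so an apparently neutral cloning decision may govern dose. The amplified fragment could leave particles short of Cas12a and make it look ineffective.

Native Gag sequence limits AncBE4max even in a backbone adequate for ABE8e, and human codons approximately double its packaging. That favours the purchased fragment, though the benefit for Cas12a is untested.

1. Build with the human-optimized fragment, keeping the amplified one as a control.
2. Produce both together with unchanged Gag-Pol helper.
3. Compare tag-to-p30 capsid ratios by ELISA.
4. Run dose curves at all four loci, and adopt the recoded version if cargo and editing both improve.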